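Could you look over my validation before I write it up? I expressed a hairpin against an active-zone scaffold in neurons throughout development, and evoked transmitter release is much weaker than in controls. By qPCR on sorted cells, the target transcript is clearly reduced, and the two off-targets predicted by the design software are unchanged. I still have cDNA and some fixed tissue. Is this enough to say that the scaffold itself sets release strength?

Data like yours come from neurons that have had days to adjust, during which the scaffold's partners can fall almost as far as if you had targeted them. Sequence-based off-target predictions miss this.

Use your cDNA to measure every close partner whose loss would weaken release. For fly Rbp, start with unc-13, then cac and Rim. Call a partner preserved only if its confidence interval excludes a meaningful decrease, and check decreases by staining. Evidence for this coupling comes from one neuron class, so test yours. If a partner falls, report a combined perturbation.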